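Staining a process while it runs amounts to treating it, even in your controls.

Cell biologists see this when antibody marks a protein being secreted by blood vessel cells and holds it at the surface. Add an actin inhibitor and granules fuse together far more often, probably because membrane recycling stalls. Neither reagent does much separately.

Microbiologists see it on Congo red plates, where the polysaccharide stain can restrict the growth of bacteria with damaged envelopes, making them look like poor producers. Each time, the label's effect is assigned to the thing under test.

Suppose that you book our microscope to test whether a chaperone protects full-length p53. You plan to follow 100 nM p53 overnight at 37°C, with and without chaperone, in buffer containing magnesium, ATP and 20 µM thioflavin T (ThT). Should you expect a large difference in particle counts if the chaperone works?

Both arms expose an ongoing reaction to a stain, so their difference measures the treatment on top of whatever the stain already does.

ThT takes the place of the antibody or Congo red, and the chaperone that of the inhibitor or mutation. This dye is known to suppress p53 aggregation, probably by binding assembling protein. Expect a depleted control, which could leave a useful chaperone little to prevent.

Inhibition occurs at just 10 µM, so we recommend starting at 1 µM, which shows single aggregates without significant perturbation. In your own buffer, incubate p53 with 0, 0.5, 1, 5 and 10 µM, then match the dye levels before scoring. Test the chaperone at the lowest level that supports live detection and agrees with the sample grown unstained.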